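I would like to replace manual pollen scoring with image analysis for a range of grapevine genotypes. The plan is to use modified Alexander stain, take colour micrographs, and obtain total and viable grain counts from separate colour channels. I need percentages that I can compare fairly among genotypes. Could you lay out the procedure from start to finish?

The key decision is to set the minimum particle area separately for each channel. Red counts all grains and green counts viable ones, but small fuchsin-stained blobs can also register in green alone. They are common in some cultivars, and every one counted raises viability. A single minimum low enough for aborted grains risks letting them in.

1. Copy the PollenCounter procedure for Fiji in full. Adjust contrast and saturation to distinguish viable from aborted grains, and retain its channel splitting, thresholding, dilation, hole filling, erosion and watershed separation. Its close agreement with hand counts belongs to that whole package, and should not be assumed for blob-rich samples.
2. Measure the areas of aborted grains, viable grains and any blobs across your genotypes.
3. Choose a red minimum that keeps the aborted grains. The red total needs no correction for blobs.
4. Choose a green minimum just below the smallest viable grain. For reference, working ranges are 60–800 pixels² in red and 100–800 pixels² in green, with circularity 0.40–1.00 in both. Derive the areas for your own optics, remembering that even at these settings viable grains can sit right on the green limit.
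5. Pick a few images per genotype, including those with the most blobs, and count whole grains by eye.
6. Analyse those images twice, first with the green minimum equal to the red and then with it raised. Calculate viability as 100 × green count/red count.
7. Inspect the objects that dropped out, and compare both results with the hand count within each genotype, since pooling could hide a bias in one.

If only blobs, debris or aborted grains dropped out and agreement improved, keep the raised minimum. If viable grains dropped out, lower it. If nothing changed and both runs match your counts, one cutoff will do. If blobs remain at the highest minimum that retains viable grains, count those samples by hand.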